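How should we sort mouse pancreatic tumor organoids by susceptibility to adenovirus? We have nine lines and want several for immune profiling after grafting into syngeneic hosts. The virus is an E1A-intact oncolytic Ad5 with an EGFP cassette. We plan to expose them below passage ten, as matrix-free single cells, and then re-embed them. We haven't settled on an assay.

Best answer: Most people would worry about virus penetrating the gel, but infecting matrix-free cells takes care of that. The harder issue is that susceptibility is a chain of events, and you may need only its beginning. The further along a chain you measure, the more real starts you overlook. Counting antibiotic survivors on rich agar has this weakness: living bacteria, possibly with damaged walls, fail the added task of forming colonies there.

Green or collapsing organoids would set a similarly high bar, so you could discard lines that the virus does enter. In ordinary culture, a mouse tumor line can show neither sign yet express E1A and raise MHC I and CD80, and its tumors can respond to treatment.

I can only suspect this in organoids, so test for E1A directly. Try 0, 10, 100 and 1,000 PFU per cell, and blot at 24 and 48 hours. Include permissive human cells, plus an immediately washed sample to reveal carryover. Keep anything with newly expressed E1A, however dark it looks.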